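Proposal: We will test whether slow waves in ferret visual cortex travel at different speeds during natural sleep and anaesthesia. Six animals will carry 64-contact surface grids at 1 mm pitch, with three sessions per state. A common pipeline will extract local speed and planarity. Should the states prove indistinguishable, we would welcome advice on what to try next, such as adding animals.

Review: The comparison rests on a quantity calculated from sparse samples, in states whose fine spatial organisation may differ. When a second property contributes to an estimate, it can create a difference or erase one. In brain MRI, for example, regions with more dispersed fibres tend to have less myelin, so an apparent effect of dispersion includes one of density.

Here the accompanying property would be wavefront complexity. A wide pitch probably blends differently oriented delays into a small net gradient, which is reported as high speed. If the slower state has the more tangled waves, it could draw level, and you would discard a real effect. More animals would only make that biased estimate more precise.

In mice, coarse sampling raises both apparent speed and planarity, unequally enough to reverse the order of conditions under one pipeline. Ferrets need their own check, and grid planarity cannot supply it. I would next record both states at much finer resolution, ideally near 0.05 mm, at your intended anaesthetic dose. Reduce those signals in steps to 1 mm, rerunning wave detection throughout. If the grid is concealing a difference, the speed curves should separate toward the fine end.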